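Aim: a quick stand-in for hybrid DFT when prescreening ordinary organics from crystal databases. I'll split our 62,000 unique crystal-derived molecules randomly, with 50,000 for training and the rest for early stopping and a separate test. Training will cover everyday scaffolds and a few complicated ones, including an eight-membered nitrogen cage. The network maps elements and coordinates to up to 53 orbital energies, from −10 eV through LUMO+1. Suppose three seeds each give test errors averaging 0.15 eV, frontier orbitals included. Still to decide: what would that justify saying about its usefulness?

A network like this learns how atomic environments relate to orbital energies, so it is most reliable for chemistry well represented in training. A random, untouched test set measures performance on further molecules from the same population, which is what I intend to screen. Several thousand test molecules and three agreeing seeds would make 0.15 eV a stable estimate.

Could oddities such as the nitrogen cage spoil that? A few structures among 50,000 have little influence on the fit, and any harm to ordinary molecules is already counted in the test error. Even ten test oddities, each wrong by 2 eV, would add only roughly 0.003 eV to a mean over 6,000.

The result would justify calling the model a useful, fast stand-in for prescreening ordinary crystal-derived organics, reproducing hybrid DFT orbital energies from −10 eV through LUMO+1 to about 0.15 eV on average. Frontier energies vary by a few eV across such collections, so that is ample for shortlisting, with DFT reserved for ranking close finalists.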